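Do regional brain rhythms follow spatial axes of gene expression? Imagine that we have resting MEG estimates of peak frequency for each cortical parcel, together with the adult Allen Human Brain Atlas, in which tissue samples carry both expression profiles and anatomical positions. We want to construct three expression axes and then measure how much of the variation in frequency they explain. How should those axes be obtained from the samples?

Each sample contributes a row to centered expression X and coordinates Y. Partial least squares derives weights from XᵀY, a sum over samples, so deleting noncortical rows changes even the cortical scores.

In this atlas, retaining those rows better explains cortical myelination, aerobic glycolysis and expression's first principal component. That makes whole-brain fitting the default, without guaranteeing a gain for MEG.

Therefore, fit three components on all structures and score every sample. Then interpolate the cortical scores onto the surface, average within the MEG parcels, and regress frequency on all three together.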